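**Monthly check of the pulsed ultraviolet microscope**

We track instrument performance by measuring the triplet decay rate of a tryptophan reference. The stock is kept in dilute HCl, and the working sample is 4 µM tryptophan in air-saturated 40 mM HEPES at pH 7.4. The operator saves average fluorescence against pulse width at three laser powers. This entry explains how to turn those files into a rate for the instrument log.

1. Confirm the working solvent. In unbuffered acid, a microsecond fluorescence rise, attributed to slow protonation changes, masks tryptophan's triplet. This sample is neutral and well buffered, so use it as prepared.
2. Fit all three curves together with the usual triplet, radical and slower dark state. No proton-exchange term is needed, because that rise is absent.
3. Obtain the decay rate kt from the relaxation rate b + kt, since the build-up rate b varies with power.
4. Log kt so that drift becomes visible. Expect about 0.74 µs⁻¹.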